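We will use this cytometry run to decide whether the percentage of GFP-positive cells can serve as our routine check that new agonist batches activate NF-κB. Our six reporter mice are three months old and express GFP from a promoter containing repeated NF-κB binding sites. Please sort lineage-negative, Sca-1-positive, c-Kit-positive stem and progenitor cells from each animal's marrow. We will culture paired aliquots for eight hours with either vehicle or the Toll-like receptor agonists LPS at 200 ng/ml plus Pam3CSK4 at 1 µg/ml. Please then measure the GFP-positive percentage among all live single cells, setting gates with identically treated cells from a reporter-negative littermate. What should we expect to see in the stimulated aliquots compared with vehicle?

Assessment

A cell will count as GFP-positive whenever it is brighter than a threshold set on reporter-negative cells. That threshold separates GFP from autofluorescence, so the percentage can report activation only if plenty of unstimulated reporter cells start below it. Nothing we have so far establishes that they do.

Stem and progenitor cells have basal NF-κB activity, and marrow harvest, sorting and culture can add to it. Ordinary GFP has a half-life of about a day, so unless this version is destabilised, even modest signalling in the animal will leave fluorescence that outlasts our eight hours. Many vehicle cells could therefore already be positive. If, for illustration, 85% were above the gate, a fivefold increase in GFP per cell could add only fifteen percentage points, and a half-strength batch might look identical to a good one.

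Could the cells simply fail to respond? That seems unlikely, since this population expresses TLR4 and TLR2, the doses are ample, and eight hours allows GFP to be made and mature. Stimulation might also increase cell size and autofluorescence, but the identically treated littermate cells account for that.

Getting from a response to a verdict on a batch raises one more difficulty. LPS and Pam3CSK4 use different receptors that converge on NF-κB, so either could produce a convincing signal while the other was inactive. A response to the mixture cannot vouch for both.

How likely is a crowded baseline in these particular cells, though? They come from untreated three-month-old mice, in which most NF-κB should be held in the cytoplasm by its inhibitor. Handling may light up some cells, but we have no reason to think it approaches eight hours with two strong agonists. The paired vehicle aliquots will measure that background directly, so the run already tells us how much room there is for an increase.

Nor should responding cells slip out of the count. Stimulation may change their surface markers or start them differentiating, but we sort beforehand and then score every live single cell, so they remain in our denominator.

We should expect a clear rise in the GFP-positive percentage over each mouse's vehicle aliquot, and can run the experiment as planned. I am confident of the direction, although the size depends on the reporter line. That rise would make the percentage a suitable routine check, with each new agonist tested alone so that its partner cannot hide a dead batch.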